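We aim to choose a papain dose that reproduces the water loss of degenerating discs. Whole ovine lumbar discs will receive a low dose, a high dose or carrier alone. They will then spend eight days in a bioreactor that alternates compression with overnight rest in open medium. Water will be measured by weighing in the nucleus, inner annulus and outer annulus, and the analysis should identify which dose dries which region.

Allocation will include a fourth arm, sampled on dissection day, with discs randomized within each sheep. Without it, a dose could be selected merely because the carrier group's outer annulus became wetter in culture while treated tissue kept its native hydration. Such swelling rests on thin, conflicting evidence and may differ in sheep, so we will first compare fresh and carrier discs and size the experiment accordingly.

All discs will share one rinse procedure, and cultured arms will be collected after overnight rest. Roughly 50 mg per region will be weighed immediately, then freeze-dried until its mass is stable. Percent water equals 100 × (wet − dry)/wet.

Blocking by sheep, we will compare every cultured arm with day 0 and each dose with carrier, using simultaneous confidence intervals. A dose qualifies as dehydrating only where it falls below day 0. Any rise in carrier discs will be reported separately. A dose will be called unchanged only if its whole interval against day 0 sits inside a margin fixed beforehand. Glycosaminoglycan assays of dried tissue and medium will confirm enzyme activity.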